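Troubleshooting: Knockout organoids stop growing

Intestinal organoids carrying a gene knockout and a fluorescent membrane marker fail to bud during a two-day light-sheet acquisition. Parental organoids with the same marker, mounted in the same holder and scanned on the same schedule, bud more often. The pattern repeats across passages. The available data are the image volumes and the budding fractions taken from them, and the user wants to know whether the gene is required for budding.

Equal exposure does not mean equal harm. A knockout can reduce tolerance of light or mounting, so even a gentle instrument can generate a repeatable difference between genotypes. Suspect this especially if scanned parental organoids bud less than routine cultures, though normal budding does not rule it out.

**Test:** Divide both genotypes from each passage between the instrument and the incubator, matching marker, matrix, medium and timing. After two days, score buds in all four groups with one brightfield inspection.

**Calculate:** Take parental minus knockout budding fractions in each setting. The scanned deficit minus the incubator deficit estimates the contribution that depends on acquisition. Its standard error is roughly √[Σp(1−p)/n] across the four groups, for budding fraction p and organoid count n. Verify that passages agree.

**Act:** A deficit in the incubator supports a role for the gene. If it disappears there, with a suitably narrow confidence interval, report an acquisition-dependent failure. Use mounted but unilluminated organoids to tell light from chamber effects, adjust accordingly, and check that budding recovers.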